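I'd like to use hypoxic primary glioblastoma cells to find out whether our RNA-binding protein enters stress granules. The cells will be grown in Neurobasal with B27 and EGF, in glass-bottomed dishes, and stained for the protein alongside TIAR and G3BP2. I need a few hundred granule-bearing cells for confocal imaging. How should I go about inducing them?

Your localisation depends on first provoking a response in cells kept under protective conditions. Routine culture ingredients aren't necessarily bystanders, and one that dampens the response can leave you with nothing to examine.

Neurobasal has such an ingredient: about 0.23 mM sodium pyruvate, which can prevent hypoxic granules by a mechanism that remains unsettled. You could spend your confocal time hunting for rare, possibly atypical responders.

Grow the cells normally, then rinse them into serum-free, pyruvate-free DMEM with high glucose and glutamine about an hour before hypoxia. Remove half the liquid, flush for ten minutes to below 1% oxygen, and fix the moment the hour's exposure ends. This can give granules in most cells. Lines may differ, so try one dish first, beside an identically switched normoxic dish that should stay negative.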